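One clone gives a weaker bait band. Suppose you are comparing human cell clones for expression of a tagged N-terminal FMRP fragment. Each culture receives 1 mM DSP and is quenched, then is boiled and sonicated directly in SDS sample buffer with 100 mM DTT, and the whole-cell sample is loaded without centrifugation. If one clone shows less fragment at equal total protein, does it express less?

A quick diagnosis of crosslinker-induced loss would blame the wrong thing. In a human cell line, 0.5–1 mM DSP does send most of this fragment to the pellet when a mild detergent lysate is spun. Here, however, DTT cleaves the crosslinks, hot SDS dissolves the cells, and no fraction is discarded. Neither large linked networks nor poor extraction in mild detergent can remove bait from this sample.

Read the blot in the ordinary way. Normalize the fragment band to total protein and record the weaker clone as the lower expresser.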